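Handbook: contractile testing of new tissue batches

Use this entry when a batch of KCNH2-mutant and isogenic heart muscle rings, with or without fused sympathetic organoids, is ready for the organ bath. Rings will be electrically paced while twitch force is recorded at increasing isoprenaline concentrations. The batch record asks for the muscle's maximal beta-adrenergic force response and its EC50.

Isoprenaline alone falls short when the question is whether sympathetic input triggers arrhythmia, because it misses irregular beating that nicotine under atropine provokes in innervated KCNH2-mutant tissue. The batch record concerns the muscle's own receptor response, so a directly applied beta agonist is the right stimulus.

1. Equilibrate all rings under the same calcium, temperature and stretching procedure, because each affects force.
2. Keep the pacing rate fixed and confirm capture, because force also depends on rate.
3. Record a stable baseline, so that each ring serves as its own reference.
4. Raise isoprenaline stepwise, waiting for a plateau each time, so that responses are not underestimated.
5. Continue until force stops rising, because the fit needs a defined maximum.
6. Fit a sigmoid to force gain against log concentration for each ring. The upper plateau gives the maximal response, and the concentration producing half that gain is the EC50.

Enter both values as measures of beta-adrenergic responsiveness, and complete the record without a neuronal challenge.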